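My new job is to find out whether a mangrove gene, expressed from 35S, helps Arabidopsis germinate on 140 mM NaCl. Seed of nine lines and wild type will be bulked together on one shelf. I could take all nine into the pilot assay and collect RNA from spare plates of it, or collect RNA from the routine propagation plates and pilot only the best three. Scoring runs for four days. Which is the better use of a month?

Differences in seed age and parental growth often confound germination tests, but bulking everything together takes care of that. What separates my options is whether the measurement is made under the conditions in which I'll rely on it. The shortcut assumes a constant, and a level set by continuous synthesis and breakdown needn't stay constant when a cell is stressed.

The propagation plates would show how much mangrove RNA a comfortable seedling holds. Any protection has to act in a seed struggling with salt, where there might be far less. I could throw out the six other lines, keep three that fade, and report no benefit from a useful gene. The evidence is too thin to tell me the odds, but the shortcut would give me no warning.

I'll take all nine, because strong 35S expression without salt can hide a steep loss with it. The pilot needs plates at both 0 and 140 mM, wild type included, and three independent RNA pools per line and condition, harvested at about 60 hours. ΔCt will be the transgene Ct minus the mean of references that hold steady in salt. I'll record retention as 2^−(ΔCt on salt − ΔCt in control), where a value near one means no loss. The three lines with the lowest ΔCt on salt will go into the full experiment.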